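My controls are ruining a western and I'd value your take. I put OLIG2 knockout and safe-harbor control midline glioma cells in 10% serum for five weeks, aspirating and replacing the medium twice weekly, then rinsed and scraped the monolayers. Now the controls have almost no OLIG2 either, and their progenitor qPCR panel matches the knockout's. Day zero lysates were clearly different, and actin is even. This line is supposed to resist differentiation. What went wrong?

Most likely you aspirated the resistant cells. In serum, midline glioma cells can flatten and die back for two to three weeks before a few regrow as floating spheres. Attached controls can silence OLIG2 and resemble knockouts, so ten medium changes and a rinse would leave only the differentiated, OLIG2-low monolayer in both cultures. Actin wouldn't reveal that selection.

Repeat it, spinning the spent medium and rinses (300 g, five minutes) and returning the cells at each feed. Image weekly, then count spheres at weeks four to five and run the blot and qPCR on floating and attached fractions separately, since pooling dilutes the difference. Live, OLIG2-rich floaters in the controls would confirm it, so check any remaining flasks now.

If there are few floaters, allow several more weeks, although some lines never regrow spheres. In that case, use an earlier time point or 1% serum, then replate in stem medium to see whether controls regain OLIG2 and form more spheres.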